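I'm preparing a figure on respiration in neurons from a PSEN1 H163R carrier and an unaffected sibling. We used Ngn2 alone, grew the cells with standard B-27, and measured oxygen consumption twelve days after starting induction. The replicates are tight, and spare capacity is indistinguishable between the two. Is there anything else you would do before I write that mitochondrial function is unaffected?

Your medium could be producing a false negative, because its antioxidants may mask lost spare capacity. Repeat the experiment with both lines in B-27 minus antioxidants from day 5, and base your main comparison on those cultures. Measure maximal over basal respiration on day 20 as well as day 12. Ngn2 alone may need that long, although adding miR-9/9* and miR-124 can expose the deficit by day 12. This has not held in every laboratory, so retain standard B-27 wells to test it yourself before drawing a conclusion.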